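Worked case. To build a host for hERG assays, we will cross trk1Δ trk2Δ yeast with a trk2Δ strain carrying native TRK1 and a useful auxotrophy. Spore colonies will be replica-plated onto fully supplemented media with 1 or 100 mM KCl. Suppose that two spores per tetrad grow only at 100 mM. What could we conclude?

Function is being judged at one conventional concentration. This misleads when a working protein needs more than the test offers. hERG, for example, can fail at 1 mM but rescue at 5–10 mM, just below the host's own growth threshold. That finding varies among laboratories and needs checking when the channel is eventually introduced.

These spores, however, contain no hERG. The protein being scored is Trk1, an efficient transporter that supports growth even on trace potassium, so 1 mM comfortably reveals it. Read the plates in the ordinary way. The spores that need 100 mM are trk1Δ trk2Δ, and those with the desired auxotrophy should be kept.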